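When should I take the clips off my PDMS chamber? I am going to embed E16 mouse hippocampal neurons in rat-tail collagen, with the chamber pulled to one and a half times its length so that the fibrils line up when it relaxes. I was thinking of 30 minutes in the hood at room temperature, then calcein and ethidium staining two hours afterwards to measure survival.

Take them off at about five minutes, once short fibrils have appeared. That orients the collagen and keeps the neurons alive. Follow with 30 minutes at 37 °C, then medium.

Your timing gives mostly green cells at two hours and few survivors on day 3. Whether the late recoil or the wait itself kills them is unresolved, but an early release limits both. Move your survival measurement to day 3, add a metabolic assay, and compare with an unstretched gel that spent only five minutes in the hood.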